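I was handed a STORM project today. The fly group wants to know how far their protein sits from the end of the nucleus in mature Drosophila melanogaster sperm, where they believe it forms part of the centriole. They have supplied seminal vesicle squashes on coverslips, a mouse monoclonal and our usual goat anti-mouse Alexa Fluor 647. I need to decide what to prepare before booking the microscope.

My first concern is what the dye will be attached to. Most goat and donkey IgG conjugates settle on this very region of mature sperm with no primary to guide them. Better resolution cannot fix that, and I could end up reporting a precise position for stray secondary.

I will order an anti-mouse alpaca VHH carrying the same dye, with a chicken IgY secondary as my fallback. Both types seem to leave this site unlabeled, but the evidence covers few reagents, so mine must prove itself. I will image mature sperm given only the nanobody, keeping incubation, laser power and reconstruction unchanged, and require no cluster at the nuclear base. Younger germ cells would reassure me falsely, since their centrioles can stay dark even with goat IgG.

The monoclonal is the one whole mammalian IgG left in the sample. It therefore needs a matched nonimmune mouse IgG control, and I will ask for sperm lacking the target or a fluorescently tagged line for confirmation. I will measure distances only after those checks pass.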